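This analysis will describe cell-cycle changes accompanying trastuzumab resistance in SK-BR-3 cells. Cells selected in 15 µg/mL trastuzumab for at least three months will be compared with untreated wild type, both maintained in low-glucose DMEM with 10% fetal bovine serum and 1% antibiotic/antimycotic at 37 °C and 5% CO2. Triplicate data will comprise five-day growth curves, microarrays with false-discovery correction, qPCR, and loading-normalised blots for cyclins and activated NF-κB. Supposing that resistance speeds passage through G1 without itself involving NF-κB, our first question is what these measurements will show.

We expect the resistant cells to grow faster and show a stronger G1/S expression programme, with activated NF-κB at about the wild-type level.

A shorter G1 shortens the doubling time, provided that the other phases and cell death are similar, so the growth curves should separate progressively. As a rough illustration, doubling every 36 hours instead of every 45 would give about 1.6 times as many cells by day five. We will compare slopes of log cell number over the exponential portion.

The microarrays should show enrichment of E2F targets and DNA replication genes, with qPCR confirming the larger changes. Blots will probably show more cyclin D or E, although which one changes depends on the mechanism, and loss of an inhibitor such as p27 could shorten G1 without raising either. Cyclins A and B may rise modestly because a larger share of cells will be in S and G2/M. With triplicates, some small changes will miss the false-discovery threshold. NF-κB target genes should show no coordinated shift, and a rise in cyclin D1 alone would not implicate NF-κB, since many pathways control it.

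Faster-growing cells could conceivably exhaust the low-glucose medium and activate NF-κB through stress. However, that would require dense cultures left unfed. Both lines start with about 5.5 mM glucose, a physiological level, and routine feeding and subconfluent harvesting should keep them adequately supplied, so the prediction stands.

We will therefore read faster growth, increased G1/S gene expression and unchanged NF-κB activation as consistent with resistance accompanied by quicker G1 passage, with no sign of increased NF-κB signalling. The shorter G1 will be inferred from that combined pattern, since these assays do not time the phase directly.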